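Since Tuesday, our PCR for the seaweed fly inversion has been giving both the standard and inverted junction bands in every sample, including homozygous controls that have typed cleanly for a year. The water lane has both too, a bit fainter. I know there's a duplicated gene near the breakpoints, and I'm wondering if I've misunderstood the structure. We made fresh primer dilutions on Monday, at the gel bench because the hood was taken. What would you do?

This looks like carryover of old PCR product, most likely into Monday's primer dilutions at the gel bench. A duplicated gene can't put bands in water or change controls that have worked for a year, so there's no reason to doubt your structure.

1. Retire Monday's dilutions and the water used for them. Treat the stocks as suspect if you opened them there.
2. Clean the hood, racks and pipettes with fresh 10% household bleach, leave it for ten minutes, then wipe with water. Ethanol won't destroy DNA.
3. Make new dilutions in the hood with unopened water, filter tips and pipettes that have never handled PCR product.
4. Using fresh master mix, run three water blanks, both homozygotes and a heterozygote. Add blanks with Monday's primers, setting these up last. Bands in only those blanks confirm the source.
5. If the new blanks also amplify, reorder the primers and replace the remaining reagents. If the blanks are clean but the homozygotes still give both bands, use untouched DNA aliquots or re-extract.

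Should it persist, set up in another room, or move a primer for each junction outside the old amplicon so that the contaminant can't amplify.

Repeat everything typed since Monday's dilutions, as false heterozygotes will look convincing. Freezing primers in small aliquots will make any recurrence cheap to fix.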